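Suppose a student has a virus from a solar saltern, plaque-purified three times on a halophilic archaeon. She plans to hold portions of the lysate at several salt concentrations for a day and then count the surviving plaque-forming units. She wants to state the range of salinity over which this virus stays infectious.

**1. Why is the usual reliance on three purifications unsafe?** Two unrelated phages can remain afterwards, as seen in Paenibacillus soil myoviruses. Whether archaeal stocks behave likewise needs checking.

**2. What should she do?** She should sequence the assayed lysate deeply, assemble all reads de novo, and inspect every well-covered contig for another viral genome or mixed bases.

**3. Whose salt tolerance does she report?** One genome without mixed bases lets her name the virus. Otherwise, she reports the stock's tolerance until its members are separated, verified and retested.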